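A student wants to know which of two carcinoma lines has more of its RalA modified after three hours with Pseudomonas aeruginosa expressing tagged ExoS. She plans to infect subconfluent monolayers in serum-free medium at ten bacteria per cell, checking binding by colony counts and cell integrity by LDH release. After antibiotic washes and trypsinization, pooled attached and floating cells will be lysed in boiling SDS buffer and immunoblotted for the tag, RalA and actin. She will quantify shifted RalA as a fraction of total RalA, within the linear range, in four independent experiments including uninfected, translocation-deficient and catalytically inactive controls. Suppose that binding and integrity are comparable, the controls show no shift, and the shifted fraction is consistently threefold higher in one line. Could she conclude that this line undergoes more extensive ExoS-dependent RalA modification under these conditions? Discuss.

The quantity being compared is shifted RalA over total RalA within one lane, so I am looking for anything that could distort that ratio more in one line than the other. Unequal loading or RalA expression should not do so within the linear range. The antibody might recognize modified RalA somewhat differently, but it meets the same protein in both lines, so that would alter the size of the difference without readily inventing one.

Could the modification happen after harvest? ExoS released during gentle lysis could meet its 14-3-3 cofactor and NAD and keep working in the tube. Boiling SDS should stop that promptly. Some activity may continue inside cells during washing and trypsinization, and one line may take longer to detach, but a few extra minutes against three hours is an unlikely source of a threefold gap. Trypsin itself should not reach RalA inside intact cells.

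Selective loss worries me more in principle, because ExoS rounds and detaches cells, and a loosely adherent line could shed its most intoxicated members. However, she pools floating and attached cells, and comparable LDH release argues against one line losing more through rupture. Comparable binding likewise weighs against unequal bacterial contact. The absence of a shift in uninfected, translocation-deficient and catalytically inactive controls ties the band to delivered, active ExoS.

The lines could still differ in toxin delivery, cofactor supply, RalA abundance or turnover of the modified protein. The tag blot would not settle delivery, since adherent bacteria may contribute signal. Yet these are possible explanations for a higher modified fraction, and she is not claiming to distinguish among them.

I am fairly confident that she can draw the stated conclusion and should go ahead as planned. The risk that handling or detection created the difference looks small. Her result would show that a larger share of RalA undergoes ExoS-dependent modification in that line under these conditions, with the reason left open.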